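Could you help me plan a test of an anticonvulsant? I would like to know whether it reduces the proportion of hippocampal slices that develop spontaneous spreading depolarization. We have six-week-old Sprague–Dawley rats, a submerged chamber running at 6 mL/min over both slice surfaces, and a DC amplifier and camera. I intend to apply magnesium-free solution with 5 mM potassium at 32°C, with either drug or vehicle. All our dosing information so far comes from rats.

Most people would start with the rats at hand, perhaps using weanlings for extra excitability. That would probably leave the drug nothing to prevent, because submerged rat slices rarely develop spreading depolarization (SD) in this medium, even at three weeks.

1. Decide whether the outcome or the species matters more. For spontaneous SD on your rig, switch to mice. Expect it in about four fifths of vehicle slices, but only one fifth if you lose the flow underneath.
2. If dosing ties you to rats, make seizure-like events the primary outcome, anticipating them in 50–90% of controls. Studying rat SD calls for a true interface chamber or a focal potassium trigger.
3. Monitor CA3, where SD tends to start, for sixty minutes.
4. Count the two events separately. SD produces a negative shift of several millivolts and a slow optical wave, whereas seizures produce small, nearly simultaneous changes.
5. Pilot the vehicle condition before fixing group sizes, since these rates have a narrow evidence base. If SD is missing in rats, include mouse slices as a positive control.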